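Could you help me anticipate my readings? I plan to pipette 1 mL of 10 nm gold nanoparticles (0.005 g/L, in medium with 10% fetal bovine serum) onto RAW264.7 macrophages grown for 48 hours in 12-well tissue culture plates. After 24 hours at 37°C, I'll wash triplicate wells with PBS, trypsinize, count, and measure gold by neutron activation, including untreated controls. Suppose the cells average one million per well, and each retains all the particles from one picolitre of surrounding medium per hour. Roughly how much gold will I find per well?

I'll start with the dose. A concentration of 0.005 g/L is 5 µg/mL, so each well receives 5 µg of gold, and each picolitre holds 5 fg. A million cells clearing one picolitre per hour for 24 hours sample 24 µL, which contains 120 ng. That is only 2.4% of the dose, so I can treat the concentration as constant.

Could the tips and wells take enough gold to spoil that? Bare gold colloid can stick to plastic, and halving the result would require losing about 2.5 µg. Here, though, the particles are in 10% serum, with protein outweighing gold several hundredfold and rapidly coating both particles and plastic. The well floor has also spent two days under medium and cells. I'd roughly expect losses of a few percent, which would barely move the answer.

Next I wonder whether all the cells will reach the sample. RAW264.7 cells cling tightly, and trypsin alone can leave a fair share behind. The measured gold would fall in proportion, but you are counting the same harvest, so gold per cell would hold. I'd look at the wells afterwards and gently scrape off any remaining cells before counting.

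Finally, could leftover medium inflate the reading? It would take 24 µL of undiluted medium to equal the cellular signal. Two or three PBS washes should leave the equivalent of well under a microlitre, so I can set that aside.

I'd therefore expect about 120 ng (0.12 µg) of gold per well, or about 120 fg per cell, which is roughly 12,000 particles each. That is comfortably measurable by neutron activation, and the untreated controls should be at or near the detection limit.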